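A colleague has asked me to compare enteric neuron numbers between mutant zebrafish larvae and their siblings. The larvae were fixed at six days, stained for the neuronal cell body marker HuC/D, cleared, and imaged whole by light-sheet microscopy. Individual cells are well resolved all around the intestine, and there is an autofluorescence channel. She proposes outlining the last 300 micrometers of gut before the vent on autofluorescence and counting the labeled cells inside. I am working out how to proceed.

Marking the same stretch of gut in every larva, with genotype hidden, matters most, because neuron numbers vary along the intestine. Her fixed distance from the vent does that, provided the larvae are similar in size.

Would I need to screen surface reconstructions for missing layers? That is necessary in intestine that has been dissected out, where outer muscle can strip away with the myenteric plexus and leave something that passes for a complete wall. These larvae were processed and imaged whole. The gut stayed inside the body, so nothing had a chance to peel it. Bright incoming axon bundles, which inflate average nerve fiber staining, do not enter a count of HuC/D cell bodies either.

I will therefore follow her plan. I will draw the outline on autofluorescence, detect cells with one set of parameters, and check a few stacks by hand for merged or missed cells. Each larva gives one count per 300 micrometers, and I will reveal the genotypes once the counts are final.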